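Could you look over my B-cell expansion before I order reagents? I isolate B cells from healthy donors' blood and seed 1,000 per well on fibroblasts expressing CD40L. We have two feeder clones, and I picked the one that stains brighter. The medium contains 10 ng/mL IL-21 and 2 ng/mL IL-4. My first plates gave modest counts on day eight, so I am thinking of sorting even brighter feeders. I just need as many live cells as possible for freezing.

Blaming weak stimulation would overlook the likelier culprit, IL-4. Alongside IL-21, even 1 ng/mL can lower survival and yield, and brighter CD40L feeders deepen the loss.

Since you only need numbers, drop IL-4 and keep your current clone with 10 ng/mL IL-21. Run the old recipe beside it in replicate wells from several donors, comparing absolute live counts and viability on day eight, because this advice rests on few feeder lines. Should you later need IL-4 for IgE, use the dimmer clone at about 4,000 cells per well of a 96-well plate.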